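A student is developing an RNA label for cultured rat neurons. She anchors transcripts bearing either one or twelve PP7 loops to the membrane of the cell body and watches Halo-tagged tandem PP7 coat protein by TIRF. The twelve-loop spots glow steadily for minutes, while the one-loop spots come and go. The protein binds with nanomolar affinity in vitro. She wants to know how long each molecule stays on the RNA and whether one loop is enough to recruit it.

Question 1. Does the steady glow show that each protein stays for minutes?

No. Overlapping visits can keep twelve loops lit. Despite tight binding in vitro, expect a few seconds per visit, followed by replacement. The estimate of about 3.6 s comes from a human cell line, so neurons need their own measurement.

Question 2. How should she time the visits?

She should use one loop, about 1 nM ligand, 100 ms exposures and frames no further apart than a tenth of the mean dwell. She then fits on times, allowing for missed and truncated events. Slow frames and gap filling would merge successive molecules. Disappearance means dissociation if the RNA remains, laser power hardly matters and a weaker loop shortens visits.

Question 3. How should she decide whether one loop recruits?

She should label with about 100 nM ligand, image every 2 s for 5 min, and count transcripts with any colocalisation of at least 8 s against a loop-free control. Intermittent signal is normal. This threshold excludes about nine visits in ten, so it must never filter dwell data.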